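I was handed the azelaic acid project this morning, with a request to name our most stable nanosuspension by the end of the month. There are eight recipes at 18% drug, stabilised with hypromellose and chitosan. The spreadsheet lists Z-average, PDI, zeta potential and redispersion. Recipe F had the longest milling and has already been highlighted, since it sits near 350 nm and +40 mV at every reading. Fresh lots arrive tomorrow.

What would these columns show if F were growing a few large crystals? Possibly nothing. Sparse needles can miss the cuvette or settle in it, and charge and redispersion only tell me about aggregation and caking. F actually worries me most. This drug is appreciably soluble, and its finest particles will dissolve preferentially and feed bigger ones, particularly with heat.

So I need the microscope before I rank anything. Tomorrow I will redisperse each lot and photograph ten fields at both 200× and 500×, undiluted and kept wet. Any needle beyond 2 µm makes that lot an initial failure, left out of the storage analysis. The others get ten sealed days at room temperature and 40 °C, then another inspection. For parallel sizing I will dilute with drug-saturated solution passed through a 0.1 µm filter.

I will choose only among needle-free lots, then verify with new preparations and in the final vehicle. If everything fails, I will mill less and add hypromellose. My report must not present ten days as a shelf life.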